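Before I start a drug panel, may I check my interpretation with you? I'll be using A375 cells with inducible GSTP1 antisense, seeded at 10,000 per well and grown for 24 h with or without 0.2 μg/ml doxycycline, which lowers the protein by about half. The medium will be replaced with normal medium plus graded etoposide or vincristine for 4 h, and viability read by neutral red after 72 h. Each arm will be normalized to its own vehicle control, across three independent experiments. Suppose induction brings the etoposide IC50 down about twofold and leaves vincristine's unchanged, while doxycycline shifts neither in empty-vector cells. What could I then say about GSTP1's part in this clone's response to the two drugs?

The step I pause over is removing doxycycline as the drugs go on, since GSTP1 could start to recover. To erase the knockdown during exposure, though, the cells would need to clear the inducer and antisense RNA, then rebuild half their pool of an abundant protein within four hours. I would expect that to take nearer a day or more. Recovery over the following 72 h is plausible, but it would tend to shrink an effect, and could not create the etoposide shift. It does limit what I can say about later events, including the response to vincristine retained in the cells.

Could doxycycline or slower growth explain the shift instead? The empty-vector result argues against doxycycline itself, while separate normalization and the unchanged vincristine response make general frailty unlikely.

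I would therefore conclude that GSTP1 contributes to this clone's tolerance of etoposide, with roughly halving the protein giving about twofold sensitization. The same reduction has no detectable effect on its response to a 4 h vincristine exposure. That leaves open whether fuller or longer depletion would matter for vincristine, and whether GSTP1 protects against etoposide through conjugation or another route.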